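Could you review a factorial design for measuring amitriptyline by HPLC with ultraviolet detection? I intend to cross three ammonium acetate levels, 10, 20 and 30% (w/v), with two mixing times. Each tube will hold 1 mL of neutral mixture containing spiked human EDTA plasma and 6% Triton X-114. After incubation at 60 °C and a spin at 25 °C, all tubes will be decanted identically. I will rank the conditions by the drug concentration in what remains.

Your two higher salt levels fall where this mixture can form three layers, with the surfactant in the middle. Salt makes water dense enough to sink under the surfactant, though it is unexplained why some also stays on top. Identical decanting could therefore leave just the extract in one tube and extract plus salt solution in another. With only about 100 µL of true extract, each stray 10 µL inflates the volume by a tenth, so your ranking would partly reflect dilution.

Record the layer count and the position of the viscous phase for every condition. Wherever it sits in the middle, prepare paired tubes. Only decant one, and in the other also try drawing out the bottom liquid with a microsyringe. Judge the benefit from retained volume, recovery and matrix interference, using the two-layer 10% tubes as your reference.

Expect little reward for the salt. Antidepressant recovery averages about a tenth higher at 20% than at 10%, and is lowest at 30%. Moving to pH 10 at 10% salt gains roughly a third, so add that condition and make it your leading candidate.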